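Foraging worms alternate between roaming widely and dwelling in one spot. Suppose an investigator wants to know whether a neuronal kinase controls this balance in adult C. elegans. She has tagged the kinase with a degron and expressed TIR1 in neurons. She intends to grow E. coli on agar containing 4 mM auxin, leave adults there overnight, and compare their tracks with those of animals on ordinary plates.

Pilot the behavior on both indole-3-acetic acid (IAA) and water-dissolved potassium naphthaleneacetate (K-NAA), with solvent controls and untagged animals. The two can produce different phenotypes for unexplained reasons, and neither is consistently superior. A weak or absent response on just one is therefore inconclusive.

The preparation also affects the food. At about 4 mM, IAA restricts lawn growth, which can itself change foraging. Substituting free naphthaleneacetic acid (NAA) in ethanol is unlikely to help, since it too supports poorer lawns than K-NAA. Chemical form and solvent are thus experimental variables even when the active ion is identical. The evidence is limited and qualitative, does not separate acid from ethanol, and may not extend to low doses or other bacteria.

Prepare 250 mM K-NAA in water and store it at 4°C. Add 4 mL per liter to agar cooled to about 50°C for 1 mM, or 16 mL for 4 mM. Plain plates are its control. For a free acid, match the control using this relation:

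Final ethanol % = stock ethanol % × final auxin concentration ÷ stock auxin concentration.

A 250 mM stock in 95% ethanol contributes 0.38% at 1 mM and 1.52% at 4 mM.

Begin at 1 mM, measure the target at 0, 30, 60 and 120 minutes, and increase the dose only if too much remains. With a fluorescent tag, divide the background-subtracted neuronal signal by the untreated mean. Whole-animal readings include gut autofluorescence and can understate depletion. Compare untreated animals with and without TIR1 as well, since the receptor alone can lower some targets.

Before tracking, inspect identically seeded plain, solvent-only and auxin plates. Include K-NAA with matched ethanol to distinguish solvent from chemical form. If the lawns are unequal, reduce the dose, use K-NAA or provide equal amounts of concentrated bacteria.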